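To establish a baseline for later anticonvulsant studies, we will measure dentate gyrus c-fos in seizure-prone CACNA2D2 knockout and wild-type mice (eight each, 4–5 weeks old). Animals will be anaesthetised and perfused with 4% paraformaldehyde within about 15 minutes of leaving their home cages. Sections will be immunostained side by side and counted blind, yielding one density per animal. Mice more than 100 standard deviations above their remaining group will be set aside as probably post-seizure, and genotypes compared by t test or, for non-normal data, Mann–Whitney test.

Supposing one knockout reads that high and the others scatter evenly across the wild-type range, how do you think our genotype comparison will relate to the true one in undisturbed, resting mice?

New c-fos protein takes roughly 30 minutes to become appreciable and peaks at one to two hours. Handling or anaesthesia could excite the knockouts more, but perfusion within 15 minutes leaves too little time for that to alter the counts, so staining reflects home-cage activity. A mouse more than 100 standard deviations above its group very probably had an earlier spontaneous seizure, and setting it aside, with the exclusion reported, suits a resting baseline. The remaining seven knockouts overlap the eight wild types, although these numbers could miss a small shift. Your comparison should therefore match the true resting one, showing no substantial genotype difference in dentate c-fos density.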